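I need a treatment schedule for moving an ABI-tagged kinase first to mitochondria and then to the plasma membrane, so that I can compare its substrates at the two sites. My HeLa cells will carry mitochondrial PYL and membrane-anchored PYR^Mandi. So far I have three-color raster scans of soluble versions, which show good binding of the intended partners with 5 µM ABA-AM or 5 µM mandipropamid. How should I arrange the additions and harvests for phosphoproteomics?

Start with about 200 nM ABA-AM, release with 20 µM of the antagonist PANMe, and then add 200 nM mandipropamid. At your present ABA-AM dose, PYR^Mandi also binds some ABI despite competition from PYL. Kinase would reach the plasma membrane early, and its substrates there could end up on your mitochondrial list. Mandipropamid does not detectably activate PYL, so the first addition is the one to tune.

Validate the schedule before collecting lysates.

1. Reopen your scans and examine both receptors under each ligand by raster spectral image correlation spectroscopy. Use cells whose brightest and dimmest channels differ by no more than threefold.
2. Compute max(Gij/Gi, Gij/Gj) for each receptor with ABI, where Gij is the cross-correlation amplitude and Gi and Gj are the autocorrelation amplitudes.
3. Fit each cross-correlation with a diffusion model. Retain weak signals that yield sensible parameters, and score zero where noise prevents meaningful convergence.
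4. Convert to efficiency by subtracting the value for unlinked fluorophores and normalizing to tandem fusions. Repeat the session if you lack these controls from the same day.
5. Dilute ABA-AM stepwise through 200 nM, where the leak should be below a tenth. Settle on a dose that still recruits enough kinase. At equal submicromolar doses, ABA-AM may give only about half as much intended binding as mandipropamid, which also matters when comparing sites.
6. In cells with the anchored receptors, measure kinase colocalization with both compartments before and after every addition. Allow about ten minutes for the first recruitment.

Harvest untreated cells, then harvest at the times when imaging confirms mitochondrial recruitment, release and membrane recruitment. These concentrations rest on limited work in COS-7 cells, so let your HeLa images decide the final values.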